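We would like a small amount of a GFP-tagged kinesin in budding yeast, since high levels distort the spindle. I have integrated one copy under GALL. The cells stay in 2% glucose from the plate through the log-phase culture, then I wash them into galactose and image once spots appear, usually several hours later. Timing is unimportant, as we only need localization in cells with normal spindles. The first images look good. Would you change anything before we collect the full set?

Go ahead with GALL. The usual reason to hesitate over it is a raffinose preculture. In that medium, Gal80 has to hold the promoter off without help from glucose, and GALL leaks more than full-length GAL1, probably because it has lost one of a pair of Gal4 sites. Your cells remain in glucose until the wash, so Mig1 supplies additional repression throughout the period when you need the gene off. Low induced expression is also exactly what you want.

Keep the cultures in log phase so that they do not exhaust the glucose, and wash thoroughly, since carryover delays induction. The lag you see is normal for cells coming out of glucose and does no harm to a localization experiment.

For the full set, image an untagged strain to establish autofluorescence, and include a sample taken just before the wash. Hold exposure settings constant and use several independent cultures. GALL output varies, so record each cell's brightness along with its spindle length, and check that localization is consistent across the range you accept.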